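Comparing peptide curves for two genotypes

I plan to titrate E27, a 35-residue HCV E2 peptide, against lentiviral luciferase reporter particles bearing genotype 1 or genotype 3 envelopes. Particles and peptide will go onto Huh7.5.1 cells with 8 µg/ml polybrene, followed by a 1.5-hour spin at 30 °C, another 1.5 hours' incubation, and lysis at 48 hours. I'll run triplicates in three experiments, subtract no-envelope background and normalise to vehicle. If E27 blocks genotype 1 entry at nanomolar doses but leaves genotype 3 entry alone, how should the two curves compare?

A reporter particle meets E27 as it enters the well, so the peptide is present while the particle is brought onto the cells. During the spin at 30 °C, attachment is favoured while uptake and fusion are somewhat slowed. In the following 1.5 hours, presumably at 37 °C, bound particles engage receptors, enter endosomes and begin to fuse. Reverse transcription, integration and luciferase production come later, so the light at 48 hours records earlier successful entry.

One possible distortion is that spinning and polybrene help particles past an attachment block, or that some remain on the surface and enter after the peptide is removed. These effects could shift the apparent potency or leave a residual signal. To erase the genotype difference, however, most particles would have to escape inhibition. That is unlikely, because they still need their envelope proteins for receptor engagement and fusion, and they have three hours of exposure to the peptide.

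E27 could also damage the carrier, harm the cell or suppress luciferase, lowering the signal without specifically blocking entry. Yet both particle types have the same core and reporter, and once inside they follow the same steps in the same cells. Any such effect large enough to explain the genotype 1 drop would lower genotype 3 as well. A flat genotype 3 curve therefore controls for this directly, provided its vehicle signal is well above the no-envelope background. General toxicity is more plausible at high micromolar doses, where it would pull both curves down.

The curves should separate clearly. Genotype 1 should fall sigmoidally against log concentration, from about 100% of vehicle towards background, with a nanomolar IC50. Genotype 3 should stay near 100% over the same range, with its IC50 reported as above the highest dose tested if it never reaches half inhibition. That pattern supports selective inhibition of entry mediated by the genotype 1 envelope tested.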